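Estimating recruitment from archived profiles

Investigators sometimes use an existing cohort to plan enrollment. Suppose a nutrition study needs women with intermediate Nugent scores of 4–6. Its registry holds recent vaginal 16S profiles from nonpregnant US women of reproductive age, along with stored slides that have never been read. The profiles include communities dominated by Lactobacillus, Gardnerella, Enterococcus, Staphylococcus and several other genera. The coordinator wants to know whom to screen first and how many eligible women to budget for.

A hasty estimate would count the women with Enterococcus or Staphylococcus dominance as likely recruits and overstate the yield from that group. Scoring rules give four points for absent lactobacilli and none for cocci, which appears to put them within the target range. Their smears, however, most often score 0–3, which would make them ineligible.

Build the estimate from observed smear behavior within each subtype.

First, reconcile taxon names with a fixed reference such as VALENCIA, whose centroids are the mean profiles of community subtypes. Clustering the registry itself would make the groups depend on who enrolled.

Second, calculate the Yue–Clayton similarity, θ = Σpq / (Σp² + Σq² − Σpq), between sample proportions p and each centroid's proportions q. Choose the highest, reviewing low values and near ties. If centroids are unavailable, group provisionally by dominant taxon.

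Third, retain the five divisions of type IV-C: mixed with some Prevotella (C0), Streptococcus (C1), Enterococcus (C2), Bifidobacterium (C3) and Staphylococcus (C4). List C2 and C4 as probably low, and give them no screening priority merely for lacking Lactobacillus. Lactobacillus-dominated types also generally score low, while those rich in Gardnerella or BVAB1 score high.

Fourth, have stored slides from each subtype scored blind, counting women as well as samples. Re-examine surprises with rods and cocci recorded separately. Check the boundaries in any borrowed data, since some investigators define intermediate as 4–7. Vaginal pH is only supporting evidence.

Finally, multiply the number of women in each subtype by its locally observed fraction scoring 4–6, and add the products. Budget with a range, because rare subtypes give uncertain fractions. Knowing the likeliest category supplies neither an exact probability nor a judgment of health, and extending recruitment to pregnant or postmenopausal women would require fresh verification.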